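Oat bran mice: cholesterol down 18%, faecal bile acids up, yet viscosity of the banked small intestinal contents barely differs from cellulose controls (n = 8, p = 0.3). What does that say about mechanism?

Your results fit increased bile acid loss drawing on cholesterol, but they don't rule out viscosity as the cause, because freezing can hide nearly all of beta-glucan's thickening. I'd consider these explanations in order:

1. Storage hid the difference. Assuming the samples were frozen, beta-glucan may have aggregated and lost solubility, or been degraded during thawing, while cellulose controls have little viscosity to lose. Fresh readings avoid this.
2. Sampling hid it. Fasting, flushing with saline or pooling the whole intestine can all flatten a difference, so check the collection records. With eight mice, also see whether the confidence interval includes a substantial increase.
3. The bran really produced little viscosity. Low molecular weight or poorly soluble beta-glucan would show up as a thin extract when you digest the diet in vitro at 37°C.

The quickest check is to read thawed supernatant before and after heating (sealed, 80°C for 10 minutes, then cooled), which probably redissolves beta-glucan. Heat the controls too, as their viscosity can also rise. A gap after heating shows thickening capacity, though not necessarily the viscosity in the mouse. No gap is inconclusive, since spinning may remove aggregates.

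The more decisive check is to take a few fed mice per diet, spin their undiluted contents and read the supernatant immediately at 37°C, pooling if necessary. Bank a portion the old way and compare, with and without heating.

If fresh contents also show no difference, bile acid binding or altered microbial bile acid metabolism becomes more plausible, and I'd profile bile acids and caecal short-chain fatty acids. Meanwhile, hepatic Cyp7a1 and ileal Fgf15 expression in any banked tissue would test for increased bile acid synthesis.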